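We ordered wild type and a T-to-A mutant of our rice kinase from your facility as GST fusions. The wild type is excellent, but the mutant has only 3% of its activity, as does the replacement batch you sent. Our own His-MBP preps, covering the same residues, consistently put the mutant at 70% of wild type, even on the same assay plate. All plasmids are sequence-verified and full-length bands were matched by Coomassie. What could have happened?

My best bet is a real interaction between tag and mutation, since two batches agree. This can happen even when wild type works with both tags. MBP may stabilize a marginal mutant that misfolds as a GST dimer, and Coomassie cannot distinguish folded from inactive protein. Alternatively, the GST mutant may be underphosphorylated, through its tag or our expression conditions.

I'd compare all four proteins:

- Cleave and remove the tags, then reassay at equal molar concentrations. Recovery implicates GST, while losing activity without MBP indicates stabilization. No recovery is inconclusive, because misfolding can persist.
- Run size exclusion. GST mutant in the void indicates aggregation, which calls for colder expression or MBP.
- Check phosphorylation by Phos-tag or intact mass. If it is low, preincubate with magnesium and 1 mM ATP.

If unresolved, send us your His-MBP plasmids for parallel preparation, separating tag from process. Meanwhile, report the effect as construct-dependent. Don't call this threonine essential or dispensable for catalysis, since either fusion could be the misleading one.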